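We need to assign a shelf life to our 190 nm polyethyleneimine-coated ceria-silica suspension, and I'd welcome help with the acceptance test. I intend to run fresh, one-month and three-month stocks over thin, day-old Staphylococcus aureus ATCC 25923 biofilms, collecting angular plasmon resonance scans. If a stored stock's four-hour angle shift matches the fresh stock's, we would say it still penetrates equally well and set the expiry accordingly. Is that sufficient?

That test could pass a stock that had lost its positive charge. Cationic, near-neutral and anionic particles all drive the angle down for about eight hours. Only cationic ones raise the dip's minimum reflectivity, so build the early test around that.

1. Confirm that the stocks still match in size and concentration. Inject at 100 μg/mL once the biofilm signals plateau.
2. Fit minimum reflectivity without rescaling the curves. Calculate its change since injection, ΔR, and deduct the change in an undosed channel. A sustained gain indicates that strong interaction is retained.
3. Calibrate before claiming equal penetration. The gain likely comes from particles at the base, but could reflect film restructuring. Run cationic, anionic and undosed channels together, using particles of calibrated brightness, and image them hydrated at 3–4 hours.
4. If ΔR tracks the amount at the base, try comparing stocks by its size and speed.
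5. Continue for 24–48 hours, expecting fresh stock to finish about 2° above baseline.

Base the provisional expiry on the longest storage that preserves both the reflectivity gain and the late angle rise.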